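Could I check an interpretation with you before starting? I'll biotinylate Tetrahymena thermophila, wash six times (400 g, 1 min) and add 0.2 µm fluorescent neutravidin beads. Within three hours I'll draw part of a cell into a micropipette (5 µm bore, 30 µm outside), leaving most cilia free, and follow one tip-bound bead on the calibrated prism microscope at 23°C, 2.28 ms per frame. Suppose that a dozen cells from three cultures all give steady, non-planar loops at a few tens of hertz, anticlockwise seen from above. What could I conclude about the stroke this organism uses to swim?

The prism splits the bead's image so that depth appears as a relative displacement between two views, giving you the tip's position in three dimensions. At 2.28 ms you collect about 440 frames a second, or roughly 15 points around a 30 Hz loop, enough to establish its shape and direction. A 0.2 µm bead adds little drag compared with a cilium of similar thickness and several micrometres in length, so it should follow the tip faithfully.

Could the pipette injure the cell enough that you'd be recording a stroke it never swims with? That would require damage reaching the free cilia, most plausibly through calcium entry or loss of ATP. I'd expect that to produce reversals, erratic beating or progressive slowing, varying with how hard each cell was pulled. Steady loops at a normal frequency, with the same handedness in a dozen cells from three cultures, fit that poorly. Tetrahymena is also quite deformable, and a 5 µm bore grips a small part of a cell roughly 50 µm long and 20 µm wide. It's hard to see that local grip converting a planar beat elsewhere into the same orderly loop every time. You can watch the cells swim off when you release them, but I wouldn't hold up the interpretation over injury.

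You could reasonably conclude that the swimming stroke is three-dimensional, with the tip following different paths during the power and recovery strokes and circling anticlockwise, viewed from above the cell surface, a few tens of times a second at 23°C. That fits the usual ciliate pattern of an extended power stroke followed by a sideways return nearer the surface. Report frequency and loop dimensions per cell, state that the cells were held, and define the viewing direction as tip towards base so that the handedness is unambiguous.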